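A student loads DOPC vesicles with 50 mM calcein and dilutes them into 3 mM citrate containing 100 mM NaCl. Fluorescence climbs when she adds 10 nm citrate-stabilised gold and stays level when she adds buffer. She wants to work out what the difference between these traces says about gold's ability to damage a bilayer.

The natural first move is to subtract the blank and credit gold with the remainder. But write release as B + G + J: background, gold acting alone, and gold acting jointly with salt. The blank contains only B, so subtraction leaves G + J. For citrate-stabilised gold on phosphocholine membranes, J can be nearly everything.

To isolate G, replace NaCl with sucrose, keeping buffer and pH identical and matching the vesicles' internal osmolarity. Repeat with and without gold, and subtract again. If gold releases dye only in NaCl, report salt-dependent leakage.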